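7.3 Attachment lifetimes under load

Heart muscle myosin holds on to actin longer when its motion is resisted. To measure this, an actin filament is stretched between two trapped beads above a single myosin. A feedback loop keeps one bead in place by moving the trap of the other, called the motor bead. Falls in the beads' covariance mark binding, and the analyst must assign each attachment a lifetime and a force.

The feedback loop changes what high covariance means. While it operates, covariance can briefly reach its unbound value during continued binding, so ordinary detection yields shortened fragments that no duration filter repairs.

First, therefore, examine each apparent gap. Close it only if it spans less than two covariance windows and motor-bead force stays away from the baseline of nearby unbound periods. Filter and measure afterward. Because this rule is empirical, confirm visually that load persists through closed gaps, and treat events near zero force cautiously.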